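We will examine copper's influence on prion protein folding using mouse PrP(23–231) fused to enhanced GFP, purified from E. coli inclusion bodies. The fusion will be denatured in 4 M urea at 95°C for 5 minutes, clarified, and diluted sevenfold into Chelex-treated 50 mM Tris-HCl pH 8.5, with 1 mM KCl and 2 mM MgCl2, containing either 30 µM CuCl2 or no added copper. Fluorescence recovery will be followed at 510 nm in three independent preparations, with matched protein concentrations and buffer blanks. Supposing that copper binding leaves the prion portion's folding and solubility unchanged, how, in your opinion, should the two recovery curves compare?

Let's start with what we are watching: EGFP has to rebuild its own barrel, and it meets the copper while unfolded. Sevenfold dilution leaves about 0.57 M urea, low enough for refolding. If we assume roughly 1 µM fusion, the prion portion takes up perhaps 5 µM copper, leaving most of the 30 µM available.

Could Tris protect us? At 50 mM and pH 8.5 it complexes nearly all that copper, so free ion is far below micromolar. But those complexes exchange quickly and can hand copper to stronger ligands. Heating exposes EGFP's histidines and its two cysteines, giving us roughly 2 µM thiol against a more than tenfold excess of copper, with air present and no reductant. Copper binding should take seconds or less, and thiol oxidation plausibly seconds to minutes, while barrel refolding takes roughly minutes. Capture can therefore compete with folding, and oxidation is catalytic, so the copper doesn't run out. Any inclusion-body protein that still needs to form its chromophore will take tens of minutes to hours longer to appear.

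We might also get direct quenching, including from copper held nearby on the prion portion. That is probably smaller, since folded EGFP shields its chromophore fairly well. Buffer blanks and matched protein concentrations reveal neither effect.

So we should expect the copper curve to run below the control, with a lower plateau and possibly a slower rise, even though prion folding is unchanged. The size of the gap needs measuring. We should put EGFP alone through the same preparation and refolding, with and without copper, and also add copper to fusion that has already recovered. Loss mainly during refolding points to trapped reporter, while a prompt drop reversed by EDTA points to quenching. To attribute anything to PrP, we need an independent readout, such as circular dichroism of unfused protein.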